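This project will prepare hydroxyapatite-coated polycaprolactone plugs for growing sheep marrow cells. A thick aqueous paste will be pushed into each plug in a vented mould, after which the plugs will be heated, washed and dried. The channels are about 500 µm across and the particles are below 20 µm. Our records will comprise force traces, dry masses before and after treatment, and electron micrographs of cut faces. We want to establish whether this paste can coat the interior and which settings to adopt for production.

Mineral uptake in a draining mould can depend strongly on plunger speed, even at identical peak force. A 5 mm stroke lasts five minutes at 1 mm/min, probably long enough for paste to lose water and stiffen outside the channels. At 100 mm/min it lasts three seconds. Testing only slowly could therefore make us reject a usable paste.

Our provisional setting will be 150 mm/min in displacement control, maintained right up to a target force below yield. We will correct overshoot on spares by lowering the stop trigger.

Because the supporting evidence is preliminary and comes from another material, we will also press plugs at 5, 50, 100, 200 and 400 mm/min, holding paste, force and heating constant. After sonication and drying, we will calculate coating fraction as (final mass − initial mass) / final mass and plot it against speed. Production will use a speed on the plateau, provided cut faces show coated central struts. Wide channels, expelled water and attainment of the target load will not count as evidence of filling.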